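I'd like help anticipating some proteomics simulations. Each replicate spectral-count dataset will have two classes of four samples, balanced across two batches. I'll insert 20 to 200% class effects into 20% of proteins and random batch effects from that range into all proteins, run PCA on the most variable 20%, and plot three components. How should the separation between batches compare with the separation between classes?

The batches should separate more strongly than the classes. In most replicates, expect PC1 to split the samples mainly by batch, with class appearing mainly on PC2 and mostly noise on PC3.

The reason is the number of proteins carrying each effect. The effect sizes come from the same range, and both factors divide the eight samples four against four, but batch affects five times as many proteins. Assuming each protein's batch effect is shared by the samples in that batch, batch contributes roughly five times as much variance before filtering. Distances scale with the square root of variance, so the batch centroids would be a little over twice as far apart as the class centroids.

The step that could alter this is keeping the most variable 20%. It won't simply recover the 20% with class effects, because it also selects proteins with large batch effects and, on raw counts, those with high abundance. It does favour proteins carrying both effects, so it will narrow the gap, especially on log-transformed data. However, every class-affected protein retained also carries a batch effect of broadly comparable size, while the other retained proteins contribute batch signal alone. Batch should therefore stay ahead, by very roughly one and a half to two times in distance.

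Because the classes are balanced across batches, the two contrasts are not confounded, and the class difference should remain visible within each batch. If counting noise is modest, you will see four pairs of points, with a wider gap between batches and a narrower one between classes. The axes may tilt somewhat because some proteins carry both effects, and an occasional replicate may depart from the pattern if a few abundant proteins draw large class effects. Across the replicates, batch will be the dominant separation.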